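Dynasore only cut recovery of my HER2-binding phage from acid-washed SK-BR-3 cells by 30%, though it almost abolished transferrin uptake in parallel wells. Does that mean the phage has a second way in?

Not necessarily. My first bet is that much of your recovered phage is still on the surface, which would make a strong block look weak. Transferrin shows that dynasore worked, but it strips far more easily than a multivalent phage, and SK-BR-3 cells carry abundant HER2 that internalizes slowly.

The quickest test is to compare vehicle and dynasore at 37 °C with matched wells kept on ice throughout, all in triplicate. There are three main possibilities:

- If the ice wells give about as much as the dynasore wells, surface carryover explains it. For M13, try subtilisin at about 3 mg/mL for 30 to 60 minutes in the cold, stop with PMSF, and wash the pelleted cells before lysis. Confirm that this treatment kills free phage.
- If the ice background is low, the block may be fading or leaking, since phage incubations usually last much longer than a transferrin pulse. Pretreat with 80 µM dynasore for 30 minutes, keep it present, and limit uptake to 30 to 60 minutes. Leave out serum and BSA, which bind the drug, and test transferrin at the end of the incubation in the same medium.
- If recovery stays well above the ice background under a sustained block, dynamin-independent uptake becomes plausible. Macropinocytosis is a reasonable candidate, so try 25 to 50 µM EIPA alone and with dynasore, using 70 kDa dextran as a control and checking viability.

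Include a nontargeted phage, or compete with soluble HER2 ectodomain, to see whether the remainder depends on HER2 at all. Normalize to cell number too, because treated cells can wash off.

Before claiming a second route, confirm it with dynamin 2 knockdown or the K44A mutant, as dynasore has off-target effects. If titers remain ambiguous, stain phage in different colours before and after permeabilization, which measures entry independently of infectivity.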